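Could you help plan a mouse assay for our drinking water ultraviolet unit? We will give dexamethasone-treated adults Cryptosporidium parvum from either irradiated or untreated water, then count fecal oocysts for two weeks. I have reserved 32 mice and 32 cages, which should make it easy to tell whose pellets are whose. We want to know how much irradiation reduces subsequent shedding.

Change the reservation to cages of four. Kept alone, immunosuppressed mice may shed several-fold to tens of times fewer oocysts, and many never test positive. Your untreated water could look barely infectious, leaving little room to show what the lamp does.

1. Keep four mice together from start to finish in both arms. Pairs cannot be assumed to work as well.

2. Assign water types to whole cages at random, giving four cages each. Order one shipment, or block by shipment, because gut microbiota vary between lots.

3. Mark the animals and sample all of them repeatedly. About ten minutes in a clean beaker tells you whose pellets are whose. Cagemates can differ enormously, so one cannot represent the rest.

4. Pilot the untreated water in this housing to estimate shedding and variance. Until then, expect about 90–95% of controls to shed. If isolation is mandatory, plan on 55–60%, and check power at 40% with much lower counts.

5. Calculate the number of independent mice needed, then multiply by 1 + (m − 1)ρ, where m is four and ρ is the correlation among cagemates. Try several values. At 0.3, you need 1.9 times as many. Add cages if 32 mice fall short.

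6. Average each animal's counts across days, retaining those that stay negative. Take log(mean + 1) and compare arms using cage means or a random cage effect.

7. Before crediting the lamp, confirm that controls reached the planned frequency and intensity of shedding. Recheck some microscopy samples, including negatives, by quantitative PCR or flow cytometry. Report housing and any deaths or separations.

The evidence on housing is limited, its cause is unknown, and it applies to inocula of about 10,000–20,000 oocysts. Your pilot matters especially if your dose differs. Individual cages are defensible if your own controls shed dependably in them.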